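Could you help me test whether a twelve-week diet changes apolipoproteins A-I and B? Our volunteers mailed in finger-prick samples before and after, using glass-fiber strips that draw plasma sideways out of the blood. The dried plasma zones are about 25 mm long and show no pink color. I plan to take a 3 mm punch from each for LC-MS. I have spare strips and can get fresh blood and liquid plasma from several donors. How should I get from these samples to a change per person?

Protein recovery along these strips is uneven, even where the plasma looks clean. The first 5 mm beyond the red cells can yield nearly twice as much per area as the rest, where recovery declines gently. Punching near the cells at baseline and farther out at follow-up could therefore create an apparent diet effect. Replace the punches with this plan.

1. Map your spare strips first, using triplicates from at least two donors. Analyze consecutive 5 mm sections from the red-cell edge, and see where unnormalized recovery per area flattens. The distances below rest on limited evidence, so recheck them for different blood volumes, unusual hematocrits or short plasma zones.

2. Unless the map disagrees, cut across every strip at 5 mm and 20 mm beyond the red cells. Discard the near band and extract the entire 15 mm piece. This step matters most. Keep the position identical at both visits, since recovery still drops by about a quarter within the window.

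3. Calculate plasma volume as area times a factor calibrated for that window against matched liquid plasma. Consistent cutting alone does not establish absolute accuracy.

4. For replicate strips, plot each protein's relative deviation from its replicate mean. If proteins move together, use normalized response = response × (mean total protein across strips / this strip's total protein). Save the raw values, because this also removes real differences in total protein.

5. Confirm that both targets have coefficients of variation below 20%, and inspect each one's strip-to-liquid ratio across several donors. Excellent overall correlation can conceal twofold biases. If you expand the panel, expect red-cell proteins to read high, and verify recovery of hydrophilic and nucleic-acid-binding proteins.

6. Finally, calculate each volunteer's after-to-before ratio and run your paired analysis on both raw and normalized values. If they disagree, check whether total protein itself changed.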